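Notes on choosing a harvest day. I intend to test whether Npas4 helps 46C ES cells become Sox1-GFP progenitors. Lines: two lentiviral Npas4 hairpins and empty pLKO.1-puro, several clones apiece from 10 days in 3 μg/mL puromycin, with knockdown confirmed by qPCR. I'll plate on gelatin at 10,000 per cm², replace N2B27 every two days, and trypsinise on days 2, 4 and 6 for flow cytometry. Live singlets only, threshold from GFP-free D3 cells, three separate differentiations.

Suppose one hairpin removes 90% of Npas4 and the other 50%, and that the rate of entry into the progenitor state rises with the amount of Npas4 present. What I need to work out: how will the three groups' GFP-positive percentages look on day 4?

Let's picture the GFP-positive percentage as a running total of cells that have entered the progenitor state. In N2B27, 46C cultures typically show little GFP on day 2, rise steeply through days 3 and 4, and level off around days 5 and 6. A slower entry rate should therefore show on day 4. We would lose the separation if all groups had already plateaued, but that is unlikely so early, and our other harvests bracket the rise.

Could transduction and cloning change differentiation by themselves? They could, but our empty-vector cells go through the same infection and selection. Insertion effects differ between clones, so to reverse the ranking they would have to line up by chance with the construct across several independent clones. That might blur a small gap, but is unlikely to overturn a substantial one.

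We should also remember that the 46C Sox1 reporter carries its own puromycin resistance. Could selection favour cells already expressing Sox1? Under self-renewal conditions that locus is essentially silent, so resistance should come from the vector. Rare differentiated survivors would be poor founders of ES clones, and a GFP-negative starting population would confirm this.

Now we can sketch rough numbers. Suppose 60% of controls convert by day 4, with a constant entry rate once they are competent. If that rate is proportional to Npas4, halving it gives about 37%, and cutting it by 90% gives about 9%. If only half the rate depends on Npas4, we get about 50% and 40%. The spacing depends on a relationship we don't know, but the order holds.

So on day 4 we expect empty vector highest, the 50% knockdown intermediate and the 90% knockdown lowest. Day 4 is a sensible main harvest, and day 6 will show how far the knockdowns catch up.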